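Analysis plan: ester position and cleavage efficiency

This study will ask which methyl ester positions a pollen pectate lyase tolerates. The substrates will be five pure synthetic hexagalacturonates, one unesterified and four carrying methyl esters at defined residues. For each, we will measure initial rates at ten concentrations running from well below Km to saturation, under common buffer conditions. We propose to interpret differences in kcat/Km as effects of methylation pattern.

That interpretation would be unsafe for commercial polymers compared at a single concentration. Their size and galacturonic acid content can vary along with methylation, and a rate gap can close as substrate increases. These hexamers, however, share a backbone of identical length and composition, leaving the esters as the only difference. The design also already covers each full rate curve.

We will therefore fit the Michaelis-Menten equation, express each kcat/Km relative to that of the unesterified hexamer with a confidence interval, and attribute the differences to methylation pattern.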